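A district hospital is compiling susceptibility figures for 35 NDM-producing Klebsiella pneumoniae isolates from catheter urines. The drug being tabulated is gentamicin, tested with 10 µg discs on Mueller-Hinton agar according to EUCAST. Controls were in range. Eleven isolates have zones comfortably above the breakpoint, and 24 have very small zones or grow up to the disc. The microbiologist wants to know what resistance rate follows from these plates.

Report the discs as read, giving 24/35, or 69%, resistant. Drug diffusing from a disc thins with distance, and growth begins where its concentration becomes too low to inhibit. A smaller zone therefore implies a higher inhibitory concentration, provided the agar represents the drug's activity fairly.

That inference can fail for cefiderocol in NDM-producing Enterobacterales, probably partly because uptake depends on iron, so its resistant or uncertain zones need iron-depleted microdilution. Here the drug is gentamicin, which does not enter through iron transporters. The inference holds, and no extra confirmation is needed.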